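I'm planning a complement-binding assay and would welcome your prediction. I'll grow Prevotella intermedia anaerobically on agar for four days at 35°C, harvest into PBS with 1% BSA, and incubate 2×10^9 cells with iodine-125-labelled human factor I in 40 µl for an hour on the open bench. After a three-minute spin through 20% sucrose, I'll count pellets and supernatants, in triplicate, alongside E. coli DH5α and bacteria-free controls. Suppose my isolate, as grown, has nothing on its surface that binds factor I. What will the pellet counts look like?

The label starts on soluble factor I, with BSA limiting its adsorption to cells and plastic. An hour in air may reduce the anaerobe's viability, but a false positive would require substantial new binding sites. Oxygen mainly damages metabolic enzymes over this period, so extensive surface remodelling is unlikely. Bacterial proteases might clip some factor I, but the labelled fragments, like any free iodide, should mostly remain soluble.

During the spin, cells cross the sucrose while free protein stays above it, since three minutes is far too short to sediment factor I. Some fluid could accompany the cells, whose packed volume is roughly a few microlitres, but the cushion strips most of it away. Even 0.5 µl carried through would be only about 1% of the input. Separating the fractions may add a little carryover, which the bacteria-free tubes will reveal.

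The pellets should therefore contain only background counts, roughly a few percent or less of the combined pellet and supernatant counts. They should resemble DH5α and sit at or slightly above the bacteria-free control, with nearly all the radioactivity remaining in the supernatant.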